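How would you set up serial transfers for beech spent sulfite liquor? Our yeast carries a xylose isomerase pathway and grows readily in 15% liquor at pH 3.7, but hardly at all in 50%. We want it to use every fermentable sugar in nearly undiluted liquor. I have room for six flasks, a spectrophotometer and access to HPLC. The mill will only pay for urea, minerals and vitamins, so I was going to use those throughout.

Give most of your flasks yeast extract during evolution, even though the mill never will. Yeast in this liquor takes hexoses first, acetate next and xylose last. If a lean culture stalls early, your transfers probably reward only survival and a quick start, leaving you with a tolerant strain that wastes xylose. Extract lets cultures grow into the xylose phase, and some of their descendants then consume it on the cheap recipe too.

1. Supplement four lines with 10 g/L yeast extract. Give the other two 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. This split is sensible but untested.
2. Begin at your 15% liquor. Add 20 g/L xylose while below 30% liquor, then 10 g/L up to 50%. Include 50 mM potassium hydrogen phthalate, because the pH climbs as acetate disappears.
3. Inoculate each passage at OD600 0.1 or less, particularly at first. Crowded cells can ride out inhibitors without adapting.
4. Transfer when growth flattens, and confirm by HPLC that the xylose is gone. If a mineral line keeps plateauing low with xylose left, branch it into extract.
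5. Strengthen the liquor whenever lag and final density stop improving, aiming for about 90%.
6. Test isolates from all six lines in concentrated liquor with the mill's supplements. Rank them on residual xylose and final biomass, and only then on lag. Some extract-evolved isolates may grow badly here, so this screen is essential. Growth on xylose in clean medium cannot replace it.

Retest tolerance if you later add a product pathway, since that can lengthen the lag, and test separately before dropping the vitamins.

Support for this approach is narrow, and nitrogen is not the proven cause, as inoculum density and oxygen may also matter. If your mineral flasks already exhaust their xylose, enrichment may be unnecessary.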